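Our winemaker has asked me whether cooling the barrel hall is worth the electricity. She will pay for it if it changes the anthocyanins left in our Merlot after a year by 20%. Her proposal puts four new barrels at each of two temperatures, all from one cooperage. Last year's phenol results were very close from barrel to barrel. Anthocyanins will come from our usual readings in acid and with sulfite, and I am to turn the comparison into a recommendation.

Ordinarily I would size this from the phenol scatter, but that could make us reject cooling simply because we missed its effect. Our anthocyanin figure is total pigment color less scaled sulfite-resistant color, and after extensive polymerization that small remainder swings widely. Its coefficient of variation (CV) across matched barrels can be 30–50% while phenols sit near 3%.

For 80% power at 5% significance, I need n = 2 × (2.8 × CV/d)² per temperature. With a CV of 40% and d of 20%, that is 63 barrels each. Even estimating one mean to ±15% would take about 30, and rerunning samples would barely help.

So my first job is to test our year-old barrels individually by both the usual assay and HPLC or the pH-differential assay. Those alternatives can give 3–10%, bringing each group down to a handful. I cannot assume that, since the figures are tentative and the discrepancy has no established cause. If the count stays unaffordable, I will ask whether color intensity would answer her business question.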